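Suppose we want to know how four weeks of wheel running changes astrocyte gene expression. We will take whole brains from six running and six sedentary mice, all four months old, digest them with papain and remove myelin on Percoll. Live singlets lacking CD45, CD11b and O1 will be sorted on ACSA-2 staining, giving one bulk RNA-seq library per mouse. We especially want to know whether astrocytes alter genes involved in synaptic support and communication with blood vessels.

The genes of interest overlap with those of neurons and endothelium, and none of the exclusion antibodies targets either cell type. The method follows from how a library is formed.

First, sequencing reads all the collected RNA together. For any gene, the measured abundance is approximately (1 − f) × H + f × M, where H is its abundance in ACSA-2-high events, M is its abundance in ACSA-2-intermediate events, and f is the intermediate events' share of the RNA.

Second, including intermediate events in this preparation raises neuronal and endothelial markers, so M exceeds H for those genes. Adult neurons survive digestion poorly, but the formula counts RNA, whatever carries it. The carriers might be debris, other cells or damaged astrocytes, and the argument holds without our knowing which.

Third, the excess equals f × (M − H). If f differs between runners and controls, a gene can appear regulated without any change in astrocytes. We therefore bring f as close to zero as the sort allows.

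1. Keep the viability, singlet and lineage exclusions.
2. Draw separate high and intermediate gates, and confirm that their forward and side scatter differ.
3. Because evidence on the size of the excess is limited, compare pilot high-only, combined and unsorted samples by qPCR for all three cell types' markers. Record yields, and revisit the preparation and gates if neither sort depletes contaminants well.
4. Collect high cells alone, by the same criteria in all twelve mice.
5. Compare log2 transcripts per million for Aldh1l1, Slc1a2 and Aqp4 against neuronal Tubb3, Dcx and Reln and endothelial Pecam1 and Tie1.

Finally, H itself isn't zero, so expect very low but detectable levels of those five markers. Add Snap25 and Syt1 for broader neuronal coverage, although their expected levels aren't established. Test for running effects on high-only libraries once both unwanted signals are confirmed low.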